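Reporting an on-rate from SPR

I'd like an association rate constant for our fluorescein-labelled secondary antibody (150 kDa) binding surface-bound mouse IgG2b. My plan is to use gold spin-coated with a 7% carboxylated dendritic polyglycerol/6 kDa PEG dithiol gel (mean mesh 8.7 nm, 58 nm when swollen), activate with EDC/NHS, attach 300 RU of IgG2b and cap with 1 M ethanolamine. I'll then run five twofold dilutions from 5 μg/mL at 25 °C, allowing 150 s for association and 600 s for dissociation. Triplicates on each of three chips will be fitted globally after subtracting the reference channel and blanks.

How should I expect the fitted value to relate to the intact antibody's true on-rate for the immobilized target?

Let's draw the gel with an antibody beside it. An IgG has a hydrodynamic diameter of roughly 11 nm, against a mean mesh of 8.7 nm, so we might worry that we'll be timing its passage through the coating. But where is the target? The IgG2b is just as large and is coupled after the gel has formed, so it should sit mainly on the outer face and in openings that another IgG can also reach. Our 300 RU is roughly 0.3 ng/mm², well below a monolayer, so there is room for it there. The secondary has little need to cross those 58 nm.

Next we can check delivery from solution. With a binding capacity of a few hundred RU and a rough transport coefficient of 10⁹ RU M⁻¹ s⁻¹, an on-rate of 10⁵ M⁻¹ s⁻¹ would be underestimated by only a few percent. The bias becomes noticeable nearer 10⁶, which we would see by comparing two flow rates.

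Then we have the two binding arms. Bridging neighbouring targets can greatly slow dissociation, so we should be cautious about the off-rate and KD. However, the second arm adds no mass when it binds, and the early association signal still counts first encounters. Bridging may modestly distort the later curve by using up sites, but having two arms available for capture is part of the intact antibody's on-rate, which is what we want.

So we should expect the fitted value to be a good approximation of the labelled, intact antibody's on-rate for immobilized IgG2b, without substantial slowing by the gel. We can run the plan at a brisk flow, fit using whole-antibody concentrations of about 33 down to 2.1 nM, and report the constant per IgG molecule, as a population average if the secondary is polyclonal.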